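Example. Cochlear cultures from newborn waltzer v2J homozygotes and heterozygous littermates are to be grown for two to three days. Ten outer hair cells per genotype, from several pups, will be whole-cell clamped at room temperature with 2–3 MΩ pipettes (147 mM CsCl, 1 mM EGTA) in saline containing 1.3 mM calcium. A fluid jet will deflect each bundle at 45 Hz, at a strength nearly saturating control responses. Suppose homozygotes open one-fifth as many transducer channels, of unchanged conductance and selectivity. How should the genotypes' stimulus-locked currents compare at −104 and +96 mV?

The current is the number of open channels multiplied by their conductance and the driving force. With caesium inside and ordinary saline outside, these nonselective channels reverse near 0 mV, so your two potentials give similar driving forces of opposite sign. Calcium block and adaptation alter the size and shape of the responses, but you have fixed the conductance and the relative number opening.

One concern is that the jet could rhythmically disturb the seal, producing a leak that also reverses near zero and looks like transduction. To matter, it would have to approach the mutant signal. If controls give roughly 500–1,000 pA, that means 100–200 pA, or a seal conductance changing by 1–2 nS on every cycle. That is at least the entire conductance of a gigaohm seal, and would usually come with an unstable holding current. With the jet aimed at the bundle and the pipette on the cell body, it is unlikely. Reversible block by dihydrostreptomycin at −104 mV would confirm that channels carry the current.

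Timing also deserves attention. The v2J mutation disrupts cadherin 23, a tip-link component, and cells lacking tip links can respond to deflection in the normally inhibitory direction. Measuring only during the control's excitatory half-cycle could therefore miss much of the mutant response. Taking the peak-to-peak current over the whole cycle avoids this, and recording phase separately shows whether the gating is abnormal.

Under your supposition, homozygous currents should be about one-fifth of heterozygous currents at both potentials, inward at −104 mV and outward at +96 mV, with the same reversal potential. For illustration, control responses of −800 and +750 pA would become about −160 and +150 pA. The mutant peaks may fall on the opposite half-cycle, but that would not change their electrical sign or the amplitude ratio.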